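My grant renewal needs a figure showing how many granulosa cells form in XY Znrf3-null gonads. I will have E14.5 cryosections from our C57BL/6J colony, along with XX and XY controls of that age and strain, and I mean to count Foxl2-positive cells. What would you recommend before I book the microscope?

Run Foxl2/Pax8/Sox9 RNAscope on a few mutants and controls, and count how many of your intended granulosa cells show Pax8, even faintly, above negative-control background. This mutant has many extra supporting-like cells with increased Foxl2, which can swell your total, and those most easily mistaken for granulosa cells have the least Pax8.

Say "marker-defined" in the legend, as Pax8 separates the types imperfectly. If the Pax8 carriers are too few to affect your claim, proceed as planned. Otherwise, try co-staining the full set and show Foxl2-positive cells with and without Pax8 as separate bars.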